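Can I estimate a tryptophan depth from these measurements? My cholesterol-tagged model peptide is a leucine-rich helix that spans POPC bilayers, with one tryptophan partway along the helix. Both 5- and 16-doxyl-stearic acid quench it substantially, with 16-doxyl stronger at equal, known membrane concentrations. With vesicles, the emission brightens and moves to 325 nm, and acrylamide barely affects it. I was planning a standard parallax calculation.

Best answer: Apply the parallax equation at matched membrane probe concentrations: z = L₅ + [−ln(F₅/F₁₆)/(πC) − d²]/(2d). Here z and L₅ are the tryptophan's and 5-doxyl's distances from the bilayer center, F₅ and F₁₆ are the quenched intensities, d is the probes' depth separation, and C is quenchers per unit area.

Depth assignment misleads when a tethered, water-exposed tryptophan responds only to 16-doxyl, which probably swings up to the surface. Your residue lies within a membrane-spanning helix, both probes quench it, and the other readings support insertion. Report z as an approximate average depth.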